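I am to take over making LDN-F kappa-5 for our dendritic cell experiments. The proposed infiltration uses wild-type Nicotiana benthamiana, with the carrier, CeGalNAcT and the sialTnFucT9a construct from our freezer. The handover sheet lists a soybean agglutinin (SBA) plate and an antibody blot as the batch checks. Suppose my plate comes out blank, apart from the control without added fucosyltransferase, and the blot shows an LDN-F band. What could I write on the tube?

I could only write that it contains some LDN-F. The band shows that the motif is there, and the plate shows that exposed GalNAc is gone. Neither tells me how much GalNAc is masked and how much is simply missing.

That matters because this hybrid gives limited LDN-F mixed with substantial fucosylated terminal GlcNAc. Its specificity might be responsible, or its expression level, or its Golgi targeting. I do not even know whether GalNAc fails to go on or comes off later, so I cannot count on fixing things by adjusting the dose.

My most useful change is the enzyme. With this carrier and CeGalNAcT, Schistosoma mansoni FucTD or FucTE puts LDN-F on most glycans, usually as one motif, with no detectable fucosylated terminal GlcNAc. I will use FucTD, with each Agrobacterium culture at a final optical density of 0.3, within the working range of 0.1 to 0.5. Apoplast fluid can be collected on day five or six. Material made without added fucosyltransferase will go through every step too.

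The quick checks are still worth doing. I will coat at 10 µg/mL protein, probe with 5 µg/mL SBA, and then blot with anti-LDN-F antibody 290-2E6.

Before any cells see the protein, I need one structural confirmation. I will purify the carrier, release its glycans and tag them with anthranilic acid. Then I will take negative-ion MALDI-TOF spectra before and after digesting with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together, which helps sort out some structures that weigh the same. With core xylose and fucose, LDN-F is at m/z 1860. Resistant fucosylated GlcNAc would be 203 Da lower, at 1657.

Finding neither would send me back to carrier loading and transferase activity. A substantial 1657 peak would mean labelling the tube as a mixture. If 1860 dominates and 1657 is absent, I will release the batch and follow later ones by plate and blot.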